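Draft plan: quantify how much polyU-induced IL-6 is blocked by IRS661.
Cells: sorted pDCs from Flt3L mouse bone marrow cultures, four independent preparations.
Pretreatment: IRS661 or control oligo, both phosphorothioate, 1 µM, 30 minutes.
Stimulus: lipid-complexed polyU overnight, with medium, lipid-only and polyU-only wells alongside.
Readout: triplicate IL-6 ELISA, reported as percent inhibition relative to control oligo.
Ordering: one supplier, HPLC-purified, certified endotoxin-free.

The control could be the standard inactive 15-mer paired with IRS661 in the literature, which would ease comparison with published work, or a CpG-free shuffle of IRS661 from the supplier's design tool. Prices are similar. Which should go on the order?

Percent inhibition will be calculated against the control oligo, so whatever that oligo does to IL-6 enters directly into the result. It should reproduce the incidental effects of adding IRS661 as closely as possible while lacking its inhibitory sequence.

IRS661 is a 20-mer, whereas the standard control has 15 bases. At 1 µM each, the inhibitor wells would receive about a third more phosphorothioate material. That backbone is not inert: it binds proteins and can interfere with nucleic acid uptake and endosomal receptor signaling, generally more strongly as length increases. As a polyanion, it may also disturb the lipid complexes that deliver polyU. A shorter control could therefore understate nonspecific suppression, and the difference would be credited to sequence-specific TLR7 blockade.

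The polyU-only wells would not resolve this. They would show whether the 15-mer suppresses IL-6, but an inactive 15-mer does not establish that a 20-mer would be inactive. Four preparations and triplicate ELISAs improve precision without removing a shared bias. Likewise, common sourcing, HPLC purification and endotoxin certification make contamination unlikely but leave the length mismatch intact.

A shuffle matches length, charge and base composition, and excluding CpG removes the main route to TLR9 stimulation in pDCs. Its weakness is that it is uncharacterized, since rearrangement may change folding or accidentally preserve an inhibitory motif. The existing polyU-only wells will at least reveal its net effect. Easier comparison with published values is a real benefit of the 15-mer, but those values already depend on cells, lipid and dose, and comparability matters less here than a properly matched denominator.

The order should specify the CpG-free, full-length phosphorothioate shuffle. Before submitting it, read the proposed sequence for a retained 5′ TGC or a run of three or more guanines, both features of inhibitory oligos. If either is present, generate another shuffle, and otherwise order it as designed.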